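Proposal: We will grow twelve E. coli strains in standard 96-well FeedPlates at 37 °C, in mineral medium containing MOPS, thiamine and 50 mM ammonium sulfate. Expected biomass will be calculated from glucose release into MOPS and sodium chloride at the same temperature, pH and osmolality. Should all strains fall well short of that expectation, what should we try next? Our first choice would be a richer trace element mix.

Review: The expectation rests on a rate measured in one liquid and applied to another. A substitute reproduces the properties that someone thought to match. If an omitted ingredient also affects delivery, the calibration can be perfectly repeatable and still wrong for every culture.

Your buffer covers the osmotic driving force but leaves out 100 mM ammonium. In the standard silicone matrix, ammonium roughly halves measurable glucose delivery, so expect about 3 mg per well after a day where an ammonium-free liquid gives about 7 mg. Ammonia possibly reacts with the concentrated glucose inside the matrix, and nobody has established whether cells can use the products. Your calibration will overstate the glucose feed about twofold, and you could spend weeks supplementing cultures that lack no trace element.

I would make recalibration the next step, or better, the first. Fill the same type of plate with the complete medium, without cells, and assay three separate wells per time point across the run, weighing to correct for evaporation. Fit glucose mass against time, keeping the intercept for the initial burst and excluding values above about 13 mg. The slope should be near 0.1 mg/h. Recalculate expected biomass from that line before changing the recipe.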